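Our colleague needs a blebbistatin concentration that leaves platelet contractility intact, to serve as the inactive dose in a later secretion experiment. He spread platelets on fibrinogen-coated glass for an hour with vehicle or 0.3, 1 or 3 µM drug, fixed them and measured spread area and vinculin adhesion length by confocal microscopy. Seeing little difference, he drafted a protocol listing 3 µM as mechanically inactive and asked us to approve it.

We should not approve this dose. Even 1 µM can roughly halve traction while shape and adhesion length barely move, so his supposedly inactive condition would probably contain weakened platelets. Sharper images of adhesion length would not help, because what changes is the packing inside the structures.

He should image vinculin by STORM and cluster localisations within adhesions using DBSCAN, starting at 17 nm and 15 points, then fixing the parameters after checks on controls. The readouts are cluster area and localisations divided by that area. By STED, he should measure background-subtracted integrated phalloidin intensity across bundles divided by bundle width, along with median myosin IIA cluster intensity per cell. Larger, sparser vinculin clusters, lower actin intensity per width and dimmer myosin would count against a dose.

Each donor's conditions need identical staining and acquisition, followed by paired comparison of donor summaries. These indirect readouts rest on limited evidence, so any dose that appears unchanged should also be tested on microposts before he calls it inactive.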